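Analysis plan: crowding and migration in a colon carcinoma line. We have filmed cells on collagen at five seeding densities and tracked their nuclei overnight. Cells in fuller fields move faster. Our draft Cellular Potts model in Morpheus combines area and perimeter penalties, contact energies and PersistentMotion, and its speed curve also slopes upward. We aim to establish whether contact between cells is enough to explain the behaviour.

A rising simulated speed curve can come from real cooperation or from cells that break apart. Each model cell is a set of pixels sharing a label, and size penalties do not keep those pixels joined. Propelled cells can therefore pass in pieces through neighbours that should stop them. Enforcing connectivity can reverse the slope, so steps 1 to 4 will precede any interpretation. Replicates cannot replace them, because all would share the fault.

1. We will watch dense runs with each cell coloured separately, since centroid tracks conceal interpenetration. We will count connected components per cell, joining pieces across periodic boundaries, and plot the fragmented fraction against density.
2. We will repeat every density with ConnectivityConstraint added and nothing else changed.
3. Because the constraint rejects moves, we will confirm that isolated cells still migrate realistically and recalibrate if needed. The artefact's size and range are not established, so we will cover plausible propulsion strengths and contact energies.
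4. A speed-up that vanishes with fragmentation will be classed as an artefact. If it survives, we will remove ingredients singly to locate its cause.
5. We will compare model and films at each field's observed density, discarding equilibration and measuring simulated speed over 50 Monte Carlo steps to suppress lattice jitter.
6. From unit movement directions e, we will compute C(τ) = ⟨e(t)·e(t+τ)⟩, fit φ·exp(−τ/τp) without lag zero, and inspect the fit. Both speed and persistence time τp must follow the experimental trends. Simulated speed rising without τp is a warning. We will also compare clustering and neighbour alignment, giving little weight to local streams, which unsuccessful models produce too.
7. If intact cells fail to match, microscopy will guide additions. Pseudopods that pull and adhere at their tips are one candidate, although support is qualitative and narrow.

A match will establish sufficiency only. Excluding soluble signals will require experiments.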